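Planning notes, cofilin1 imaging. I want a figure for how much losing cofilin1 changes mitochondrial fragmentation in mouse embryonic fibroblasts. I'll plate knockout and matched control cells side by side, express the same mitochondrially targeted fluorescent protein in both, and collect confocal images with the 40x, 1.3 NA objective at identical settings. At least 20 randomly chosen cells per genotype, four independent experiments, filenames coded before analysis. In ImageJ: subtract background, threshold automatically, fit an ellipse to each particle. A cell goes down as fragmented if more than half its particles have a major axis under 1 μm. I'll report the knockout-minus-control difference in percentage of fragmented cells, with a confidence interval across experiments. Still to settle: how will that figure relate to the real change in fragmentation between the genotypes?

The 1 μm cutoff is small enough to raise the question of whether a 40x objective can support it. Resolution depends on numerical aperture, though, and 1.3 NA gives roughly 0.25 μm laterally, about a quarter of the cutoff. With the scan zoom set for pixels of around 0.1 μm, a particle at the boundary spans ten pixels, so short fragments and tubules several micrometres long will be easy to tell apart.

Blur will slightly lengthen small objects and occasionally merge close neighbours. To change the conclusion, it would have to move many cells across the halfway mark, and do so unevenly between genotypes. Both share the reporter, optics and processing, and each cell is classified on many particles, so a few miscalled ones will matter only in borderline cells. Random selection and coded filenames keep my own preferences out of it.

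The figure should therefore be a fair estimate of the real change in the percentage of fragmented cells, as defined by this rule, in both direction and approximate size. With 80 cells per genotype, counting alone gives a standard error on the difference of up to about eight percentage points, so a large change will be clear and a small one will be imprecise.

I'll keep the design, calculate knockout minus control within each experiment, and report the mean of the four differences with its confidence interval and the scoring rule.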